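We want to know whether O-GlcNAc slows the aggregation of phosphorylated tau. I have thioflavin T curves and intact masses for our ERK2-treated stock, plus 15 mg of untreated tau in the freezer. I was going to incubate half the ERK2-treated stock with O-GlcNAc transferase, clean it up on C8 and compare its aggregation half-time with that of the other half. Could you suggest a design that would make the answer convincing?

A quick comparison could suggest that the sugar does little simply because too few molecules carry it. Your C8 step will not detectably enrich glycosylated tau that is already phosphorylated. You would be left with the crude occupancy, which prior phosphorylation raises only about 1.4-fold.

Start from the frozen, untreated tau, reserving some as a control. Glycosylate the rest for three days, heat, centrifuge and take narrow C8 fractions. Pool by sugar count, which is the mass gain divided by 203 Da. Desalt the weak fractions and put them through both steps again. Plan your assays around losing roughly two thirds of the protein.

Give the control matching handling without UDP-GlcNAc. Then desalt both samples and phosphorylate them side by side. Divide each additional mass gain by 80 Da to check phosphate loading. The totals should be similar, although sugar can reduce phosphorylation nearby, so check those sites before claiming a direct effect.

Compare half-times at equal tau concentrations across independent preparations. Report sugar occupancy alongside them, because even the enriched sample remains a mixture.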